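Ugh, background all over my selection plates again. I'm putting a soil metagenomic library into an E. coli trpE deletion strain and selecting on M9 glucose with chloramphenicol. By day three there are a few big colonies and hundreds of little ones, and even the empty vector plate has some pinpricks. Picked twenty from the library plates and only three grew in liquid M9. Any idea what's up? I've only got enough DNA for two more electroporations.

Most likely your cells are getting a little tryptophan, carried over from the recovery medium or released by dead cells. That would explain the pinpricks with empty vector. A trpE deletion also leaves the later enzymes intact, so anthranilate or indole from neighbors will feed it too. The extra small colonies on the library plates may be cross-fed by real positives, and your three liquid growers could well be those, so freeze them now.

Look at where the little ones sit. Halos around big colonies mean cross-feeding, which you fix by plating more thinly and picking earlier. An even scatter points to carryover, so wash the recovered cells twice in M9 salts. If washed cells still give background, suspect the medium and remake it with purified agar. Any casamino acids should be acid-hydrolyzed, since that destroys tryptophan.

Before spending more library, do a mock electroporation with empty vector. Plate washed and unwashed cells at three tenfold dilutions on old and fresh plates. If you have a plasmid carrying trpE, spike in a few cells with it to see how quickly a true positive appears.

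Then use just one electroporation. Recover for an hour in SOC, titer a little, and grow the rest on LB chloramphenicol plates. Scrape and freeze that as glycerol aliquots, so you can repeat the selection whenever you like. Wash an aliquot, starve it for a couple of hours in M9 glucose, and plate at the highest density that stayed clean in your trial, covering the library five to ten times. If background persists, replica plate onto fresh M9, where the freeloaders should fade. That is worth doing with your current plates too, as weak complementers may be hiding among the small colonies.

Meanwhile, miniprep your three growers and retransform the deletion strain. If growth without tryptophan follows the plasmid, sequence the inserts. You may already have what you were after.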